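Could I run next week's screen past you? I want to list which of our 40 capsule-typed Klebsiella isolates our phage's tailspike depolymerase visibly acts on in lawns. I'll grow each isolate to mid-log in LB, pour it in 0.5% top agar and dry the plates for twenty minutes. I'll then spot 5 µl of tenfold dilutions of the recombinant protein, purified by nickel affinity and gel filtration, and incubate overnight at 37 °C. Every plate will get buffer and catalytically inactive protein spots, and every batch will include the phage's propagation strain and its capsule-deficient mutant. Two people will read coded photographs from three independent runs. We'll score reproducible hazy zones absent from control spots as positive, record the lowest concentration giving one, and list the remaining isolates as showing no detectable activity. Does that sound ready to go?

What matters most is whether anything in a 5 µl drop could make a lawn look hazy without digesting capsule. Imidazole and leached nickel can inhibit growth, but gel filtration should remove most of both, and your buffer spots cover the final salts and any glycerol. Contaminants from the expression host, or a tailspike simply binding and clumping cells, could also alter the lawn. The catalytically inactive protein is a good check on both. Because you are using recombinant protein, phage replication cannot contribute to the zones.

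The plates themselves also affect the bacteria. Molten agar briefly warms the cells, and a drop can displace them on a wet surface, but drying helps and the control spots receive the same treatment. Soft agar allows a large tailspike to diffuse, and the enzyme can act on capsule as the lawn grows. Even if it loses activity overnight, the propagation strain will show whether enough survives to give a visible zone. The capsule-deficient mutant then tests whether that appearance depends on capsule.

Capsule production in LB at 37 °C will vary among your isolates. A thinly capsulated strain may give little contrast despite having a cleavable polysaccharide, while a very mucoid one may need more enzyme. That would be a problem if you called the negatives resistant or treated the endpoints as catalytic rates. You are listing visible activity in lawns and calling the rest undetectable, which is what the assay supports. Tenfold steps make the lowest effective concentration coarse, but adequate for a screen. Likewise, a hazy zone need not mean that the whole phage can infect that isolate, and you are not claiming that.

Yes, it sounds ready, and I would go ahead as planned. I am confident that the risk of false positives is low with these controls. The remaining risk is missing weak activity on poorly capsulated isolates, and your wording for the negative results already allows for it.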